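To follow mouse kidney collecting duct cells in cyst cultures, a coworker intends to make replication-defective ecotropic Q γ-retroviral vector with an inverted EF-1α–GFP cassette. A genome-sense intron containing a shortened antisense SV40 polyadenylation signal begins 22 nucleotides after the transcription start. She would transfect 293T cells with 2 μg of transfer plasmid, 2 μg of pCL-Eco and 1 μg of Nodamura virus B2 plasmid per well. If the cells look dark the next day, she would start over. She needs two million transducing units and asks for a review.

The usual approach to a low-yielding design is to apply every available remedy, and with this vector that loses yield. When ecotropic Q is made in 293T cells with this intron in its inverted EF-1α cassette, adding B2 plasmid gives a lower titer than leaving it out.

Her reasoning is understandable. B2, which suppresses RNA interference, modestly helps inverted Q cassettes that have no intron. The intron, designed to halt the opposing transcript and then splice out of the genome before packaging, helps more. Explanations for their poor showing together, such as B2 hindering packaging or its plasmid burdening the transfection, remain guesses.

Her rule for starting over also needs to go. The intron silences GFP in producer cells, so she would be throwing away productive plates.

I recommend the following procedure.

1. She should strike B2 from the mix, without adding filler DNA in its place. This is the change that improves the titer.

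2. She should transfect two 9.5 cm² wells by calcium phosphate, keeping 2 μg of transfer plasmid and 2 μg of pCL-Eco in each. The intron alone gives roughly a million transducing units per mL, so 2 mL from each well should cover her needs about twice over.

3. She should collect and filter the medium at her normal harvest time, however dim the cells appear.

4. She should add a dilution series to a known number of mouse cells and score GFP by flow cytometry. Only wells under 25% positive should count, since multiple entries into one cell make higher readings understate the titer.

5. She should calculate units per mL as positive fraction × cells seeded ÷ supernatant volume in mL, then divide two million by that figure to find the volume required.

With B2 removed and the restart rule dropped, she should go ahead.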